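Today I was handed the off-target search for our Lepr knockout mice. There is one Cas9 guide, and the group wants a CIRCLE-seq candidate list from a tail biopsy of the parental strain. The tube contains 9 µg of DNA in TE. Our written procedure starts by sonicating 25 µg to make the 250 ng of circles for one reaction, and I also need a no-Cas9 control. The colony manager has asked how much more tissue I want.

On paper I need 50 µg, but that figure builds in the 1% recovery expected with sonication. Recovery can change a great deal with the way the DNA is fragmented, and enzymes may give me several percent. I need 500 ng from 9,000 ng, or about 5.6%, which is plausible. I will try enzymatic fragmentation before requesting any tissue.

Why would it matter? A fragment survives only if both ends take an adapter, so halving the ligation efficiency quarters the yield. Sonicated ends might ligate poorly even when the size looks perfect. That mechanism is unproven and the yield evidence is thin, so I need a pilot.

First I must exchange the TE for EDTA-free buffer, or I will inhibit the enzymes. I will run a brief KAPA HyperPlus time course on spare tail DNA from the same extraction procedure, pick the time giving a 300 bp average, and digest 4 µg of the real sample.

Next come end repair, A-tailing and ligation of the uracil-containing stem-loop adapter. Lambda exonuclease and exonuclease I will remove anything incompletely ligated. After USER and polynucleotide kinase, I will circularize at 5 ng/µL and eliminate linear DNA with Plasmid-Safe DNase.

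Then I can answer the colony manager. Recovery is nanograms of circles divided by 4,000, and my total requirement is 500 ng divided by recovery. Only a result above 9 µg justifies more tissue. Otherwise I will process the remainder.

For cleavage I will use 250 ng in 100 µL with 90 nM Cas9 and 90 nM guide, then build and sequence libraries from that reaction and the control. Lepr should rank at or near the top, with a site consensus matching the guide and PAM. I will examine strange reads, since enzymatic fragmentation occasionally joins neighboring sequences from opposite strands. Finally, I will test candidates by amplicon sequencing in edited and wild-type mice, treating about 0.1% as background.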